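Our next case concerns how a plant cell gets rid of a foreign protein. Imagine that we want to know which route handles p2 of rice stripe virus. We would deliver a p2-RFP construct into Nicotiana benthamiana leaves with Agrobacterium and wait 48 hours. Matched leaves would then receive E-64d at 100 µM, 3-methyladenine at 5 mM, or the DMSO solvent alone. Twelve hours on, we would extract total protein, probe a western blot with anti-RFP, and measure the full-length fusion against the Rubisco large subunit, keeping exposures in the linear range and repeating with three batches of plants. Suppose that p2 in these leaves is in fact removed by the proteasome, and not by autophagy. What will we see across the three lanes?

Consider what the leaf cell is doing at 48 hours. It is still making p2-RFP, and its proteasomes are still removing it. Over the next twelve hours, E-64d inhibits papain-like cysteine proteases, including vacuolar ones, while 3-methyladenine hinders autophagosome formation. Neither appreciably inhibits the proteasome, whose active sites use threonine, so the balance of synthesis and removal should change little.

Could the drugs raise the signal anyway by protecting RFP or boosting transient expression? RFP is already fairly protease-resistant, and protecting a cleaved tag would affect the free RFP band, which you are not measuring. To increase the full-length band, the drugs would have to rescue a substantial share of intact fusion, yet that is going to the proteasome. Expression is also well established by treatment time, so a large boost is unlikely. Twelve hours in 5 mM 3-methyladenine may stress cells enough to shift synthesis modestly, while infiltration and solvent effects are shared if DMSO is matched.

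Rubisco can itself be turned over by autophagy, but its pool is huge and long-lived in a healthy leaf. Twelve hours of inhibition should barely move your denominator.

You should see full-length p2-RFP at about the same intensity in all three lanes, with both inhibitor ratios near the DMSO value. That pattern alone would not establish proteasomal removal, since inactive inhibitors would look the same. An MG132 lane, where the fusion should accumulate, and an autophagy marker such as NBR1 would make the assignment convincing.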